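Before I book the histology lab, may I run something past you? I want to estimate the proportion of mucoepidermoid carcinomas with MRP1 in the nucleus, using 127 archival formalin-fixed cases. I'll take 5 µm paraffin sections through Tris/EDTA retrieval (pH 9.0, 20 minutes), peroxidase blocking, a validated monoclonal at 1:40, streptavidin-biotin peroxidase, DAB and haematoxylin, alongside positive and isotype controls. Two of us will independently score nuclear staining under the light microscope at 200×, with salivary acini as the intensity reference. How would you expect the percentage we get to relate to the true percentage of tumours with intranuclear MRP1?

I'd expect your percentage to be a reasonable estimate of the true one, for MRP1 at levels that immunohistochemistry can detect.

The thing I'd pause over is that MRP1 is a membrane protein, and a light microscope superimposes signal from different depths. Could staining on the nuclear envelope pass for staining inside? Tumour nuclei are roughly 6 to 10 µm across, so a 5 µm section cuts most of them open. Envelope staining would be strongest at the edge, where you look along the membrane, giving a brown ring around a paler, blue centre. Intranuclear protein would colour the interior. A nucleus caught at its top or bottom might look filled in, but you're classifying each tumour from hundreds of nuclei. To turn a negative case positive, that illusion would have to dominate, when in fact the many nuclei cut through the middle would show their rings. So I wouldn't expect it to move your figure much, taking nuclear staining in its usual sense of brown across the interior.

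Beyond that, the validated antibody and controls support the staining itself, the acini give you a consistent intensity reference, and scoring independently will show how well you agree on borderline cases. With 127 tumours, the 95% confidence interval will be roughly nine percentage points either way if about half are positive, and narrower towards the extremes. I'd go ahead and book the lab.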